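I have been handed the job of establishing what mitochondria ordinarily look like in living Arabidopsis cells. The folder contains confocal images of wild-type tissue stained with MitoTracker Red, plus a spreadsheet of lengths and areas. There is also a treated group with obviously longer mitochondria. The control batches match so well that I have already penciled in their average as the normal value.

On reflection, I was wrong to accept that average. Matching batches tell me that the procedure repeats, but all of them contain a dye that can enlarge and elongate the apparent shape compared with genetic markers. What I need most is a stable matrix reporter line, imaged without stain. That will supply my normal value, and I will cross-check it with an outer membrane line.

I can't guess how far off the spreadsheet is, since the evidence is sparse and the cause unsettled. I will stain half a set of reporter seedlings and put the rest through identical handling without dye. Using only the reporter signal, I will get a median per seedling and a mean per group. My percentage bias is 100 × (stained / mock − 1), and I can bootstrap seedlings for an interval.

Would overlaying the two channels be enough? No, because an organelle that really lengthened would look long in both.

The treatment effect may well survive, provided both groups were stained alike. I will measure it in reporter plants before quoting its size.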